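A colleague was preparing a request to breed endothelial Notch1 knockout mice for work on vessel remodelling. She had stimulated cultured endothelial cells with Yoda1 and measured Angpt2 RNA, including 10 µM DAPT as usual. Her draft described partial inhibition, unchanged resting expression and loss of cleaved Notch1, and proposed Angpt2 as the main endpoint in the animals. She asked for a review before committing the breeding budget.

Hold the breeding request until you have measured calcium entry with DAPT present and repeated the experiment with GI254023X. Your DAPT concentration can blunt the endothelial calcium response to Yoda1 by nearly a third. A modest fall in Angpt2 could thus reflect weaker stimulation, leaving the mice with an endpoint unrelated to Notch1. Neither stable resting expression nor the blot rules this out.

The size of that effect is poorly established across systems, so reproduce your dosing schedule in fura-2-loaded wells. Take the area above baseline over a common window that captures the sustained signal, and deduct the matching control lacking Yoda1. Divide the inhibitor area by the vehicle area and subtract the result from one to obtain the fraction lost.

Use GI254023X at 5 µM, where this ADAM10 inhibitor can suppress Notch1 cleavage with no evident change in entry, and verify both properties. Follow with Notch1 knockdown, because the proteases cut other proteins too. If both interventions lower induction while preserving calcium, the endpoint has a sound rationale. If only DAPT lowers it, reconsider.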